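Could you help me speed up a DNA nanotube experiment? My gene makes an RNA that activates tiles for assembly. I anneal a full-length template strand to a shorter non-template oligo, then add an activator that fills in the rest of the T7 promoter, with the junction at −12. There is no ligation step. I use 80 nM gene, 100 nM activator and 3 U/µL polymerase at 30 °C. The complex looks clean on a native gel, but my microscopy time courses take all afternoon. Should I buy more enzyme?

Your activator completes the non-template strand, so that is where the nick sits. Keeping the template whole seems sensible because the polymerase reads it, but at −12 this is the slow arrangement. It can roughly double the wait even with perfect annealing, and extra enzyme is unlikely to close the gap. A template nick performs close to an intact promoter, so I would buy three new oligos.

1. Order a continuous non-template strand containing an upstream docking arm, the full promoter and your transcribed region.
2. Pair it with a template strand that covers the transcribed region and has its 3′ end at −12.
3. Use an activator that supplies the missing template bases and binds the arm stably. Your present excess is fine.

Run the old and new switches with one enzyme batch, including an intact gene for the same RNA and controls without activator. Compare onset and time to half assembly, since overnight samples may look alike. The twofold estimate comes from limited, indirect evidence, so let this check set your schedule.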